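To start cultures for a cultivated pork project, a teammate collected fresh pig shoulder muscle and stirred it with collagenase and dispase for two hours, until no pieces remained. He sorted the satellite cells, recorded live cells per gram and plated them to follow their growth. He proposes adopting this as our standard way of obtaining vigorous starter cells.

Shorten the digestion to about 40 minutes and add 10 µM SB202190 and 2.5 µM SP600125 through sorting, with one-tenth doses at harvest and in washes. Halfway through, transfer freed cells to inhibitor-containing buffer on ice and renew the enzymes. Waiting for every piece to dissolve prolongs the p38 and JNK signalling that digestion provokes, costing survival and growth before plating. These drugs block the two kinases. The benefit is inferred from mice, so compare yield and early division against a DMSO-only portion, and keep these reagents to research batches.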